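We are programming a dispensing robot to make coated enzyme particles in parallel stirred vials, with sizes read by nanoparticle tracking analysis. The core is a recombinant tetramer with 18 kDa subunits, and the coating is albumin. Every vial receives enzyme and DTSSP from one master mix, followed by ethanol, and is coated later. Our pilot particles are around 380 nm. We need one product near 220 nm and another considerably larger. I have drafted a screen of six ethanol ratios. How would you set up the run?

Your master mix holds constant the variable most likely to matter. DTSSP present during desolvation can make particles larger as its dose rises, while ethanol ratio may do little. The proposed cause, still untested, is that it bridges crowded clusters. Give it a separate dispensing step, and make the small product this way.

1. Load each vial with 1 mL of enzyme at 3 mg/mL in phosphate-buffered saline, with no crosslinker.
2. Dispense 4 mL of absolute ethanol at 1 mL/min, at 600 rpm and room temperature.
3. Centrifuge for 15 minutes at 15,000 × g.
4. Sonicate the pellet into 1 mL of amine-free buffer containing 3 mg/mL albumin.
5. Bring DTSSP to 5 mM and stir for an hour at 4 °C, fixing core and coat together.
6. Quench for 15 minutes with 30 mM Tris, pH 7.4.
7. Centrifuge for 30 minutes at 20,000 × g and 4 °C, then sonicate into buffer.

Roughly 200 nm is a reasonable starting expectation. For the larger product, keep ethanol at 4:1 and program a series of DTSSP doses during desolvation. Molar excess per subunit is DTSSP concentration (mM) times subunit mass (kDa), divided by protein concentration (mg/mL), so 1 mM in your starting solution is a sixfold excess. No general rule converts dose to diameter. Replicate each dose, and include vials fixed only afterward as the baseline.

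This guidance rests on one protein and one crosslinker, so retain one lower and one higher ethanol ratio as a check. The ratio may matter more near the precipitation threshold.

Track all samples in the same aqueous buffer, and use electron microscopy to tell large particles from clumps. Assay recovery, and if unfixed cores dissolve, adopt the lowest early dose that prevents it. Finally, verify on a reducing gel that the products come apart into monomers.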